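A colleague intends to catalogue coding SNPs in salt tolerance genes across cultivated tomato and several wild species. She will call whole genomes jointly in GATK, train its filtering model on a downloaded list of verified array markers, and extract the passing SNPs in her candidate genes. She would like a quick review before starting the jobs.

The training list needs one extra step, because about one verified marker in ten can fail hard filters in her own calls. She should remove those showing QD < 2, FS > 60, MQ < 40 or SOR > 3, then give VariantRecalibrator the rest as training and truth with a 95% prior (Phred 13). For disputed SNPs in at least part of the tomato genome, this tracks a high-coverage, hard-filtered benchmark better than either her plan or simple hard filtering. I recommend making that change, applying the model to the raw genome-wide calls, and then extracting her genes.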